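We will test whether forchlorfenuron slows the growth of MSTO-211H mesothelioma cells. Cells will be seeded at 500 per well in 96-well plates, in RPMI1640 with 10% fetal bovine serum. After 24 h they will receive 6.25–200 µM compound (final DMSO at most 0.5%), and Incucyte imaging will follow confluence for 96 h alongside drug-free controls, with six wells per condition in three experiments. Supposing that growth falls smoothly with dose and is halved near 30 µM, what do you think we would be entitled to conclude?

I'll begin with what the instrument sees, which is the fraction of the well covered by cells. That depends on both cell number and spreading. Forchlorfenuron disturbs septins and can change cell shape, so could smaller footprints imitate slower growth? If the drug did nothing to cell number, each cell would have to cover about half its usual area. I would see that in the images, and I would expect a shift in area followed by growth at the normal relative rate. Starting from 500 cells, four days allows roughly three or four doublings, so reduced proliferation should give progressively diverging curves. Shape could move the midpoint somewhat, but is unlikely to account for the whole response.

Next I wonder about DMSO, since drug-free controls may or may not contain it. If it is held constant across doses, it cannot generate the smooth decline. If it is diluted along with the drug, 0.5% at 200 µM becomes about 0.075% at 30 µM. Halving growth at that level would require extraordinary solvent sensitivity. With an inactive drug, I would expect nearly overlapping curves and perhaps a small dip at the highest dose. Matching the solvent in the controls is sensible, but DMSO does not plausibly explain this result.

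I also consider whether precipitate could be counted as cells. That would mainly affect the highest doses and would hide inhibition, so it does not threaten an effect near 30 µM.

I would conclude that forchlorfenuron inhibits MSTO-211H growth in a dose-dependent way, with a half-maximal effect near 30 µM, measured by confluence over 96 hours in 10% serum. The experiment alone would not separate slower division from cell death, identify septins as the responsible target, or show selectivity for tumour cells.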